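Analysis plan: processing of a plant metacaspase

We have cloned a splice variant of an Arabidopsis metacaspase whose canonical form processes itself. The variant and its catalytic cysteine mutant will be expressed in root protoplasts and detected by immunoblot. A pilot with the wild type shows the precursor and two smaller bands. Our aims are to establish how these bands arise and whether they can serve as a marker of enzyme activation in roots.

The analysis will treat self-cleavage and cleavage by host enzymes separately, because the mutation removes only the former. Assuming an intact mutant would transfer the canonical enzyme's behavior to a variant that may be processed differently. Human calpain-3 illustrates the risk. Its muscle form autolyzes rapidly, yet in melanoma cells the hMp84 variant and its mutant both yield substantial full-length protein and similar fragments, while essentially only the wild type is harmful. That evidence is limited and cannot predict our outcome.

1. We will check whether autolysis has been demonstrated with an inactive mutant of this variant in root cells. Otherwise, we will record two predictions: a largely intact mutant, and a mutant resembling the wild type.

2. Empty vector, wild type and mutant will be transfected together in each of three independent preparations and harvested at matched times. Intact protoplasts and the fraction containing damaged cells will be collected separately, since dying cells may carry away the active enzyme.

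3. Parallel samples will be lysed directly in denaturing buffer. Bands appearing only after ordinary extraction will be treated as handling artifacts.

4. From unsaturated, background-corrected images, we will calculate the primary outcome: cleaved fraction = fragment signal / (fragment signal + precursor signal).

5. Fragments absent from the mutant will be classed as dependent on the construct's activity. An unchanged fraction will point to host proteases, and a partial decrease will suggest both routes. Host involvement will be reported as an inference unless an enzyme is identified.

6. Activity will be measured independently by substrate cleavage, relative to empty vector. Matching lanes will not be taken as evidence that the mutation failed.

We will adopt a band as an activation marker only if it depends on the intact catalytic site and tracks substrate cleavage.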